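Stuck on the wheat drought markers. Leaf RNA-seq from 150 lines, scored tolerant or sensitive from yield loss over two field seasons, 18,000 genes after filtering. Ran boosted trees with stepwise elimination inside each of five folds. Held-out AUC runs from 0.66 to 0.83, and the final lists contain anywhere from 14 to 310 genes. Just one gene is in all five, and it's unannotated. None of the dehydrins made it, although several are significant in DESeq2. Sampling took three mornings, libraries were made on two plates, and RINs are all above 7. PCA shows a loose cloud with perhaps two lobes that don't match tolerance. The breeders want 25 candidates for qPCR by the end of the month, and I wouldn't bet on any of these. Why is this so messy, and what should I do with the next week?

Most likely, you are asking an unstable method to choose among thousands of correlated genes with small effects. Boosted trees pick one representative almost arbitrarily, and stepwise elimination amplifies that choice. Your AUC range is ordinary for 30 test lines per fold and suggests modest signal. Dehydrins may simply be redundant with other genes, or reflect stress experienced more than tolerance.

Two other things could contribute. The lobes may reflect sampling morning, plate or population structure, and splitting yield loss into two classes discards information and mislabels borderline lines.

I would spend the week this way:

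- On day one, colour the first five PCs by morning, time of sampling, plate, pedigree and heading date, and check each against tolerance. Morning or plate effects call for covariates, while ancestry calls for genotype PCs or kinship. If the genes separating the lobes cluster on one chromosome arm, suspect a translocation such as 1BL.1RS.
- On day two, check how well yield loss agrees between seasons, since poor agreement limits any marker. Derive a continuous estimate per line, accounting for season, field design and heading date, because early lines can escape drought.
- On days three and four, test that trait in DESeq2 or limma-voom with the covariates. Repeat on 100 subsamples of 80% of the lines, recording how often each gene makes the top 100. Use elastic net as a cross-check, with selection inside the folds and relatives held out together.
- On day five, choose genes with consistent ranks, the same direction in both seasons and adequate expression, taking at most two or three per coexpression cluster. Judge the dehydrins and the unannotated gene by the same rules.

If few genes hold up, test WGCNA modules and take representatives from those associated with yield loss. Give the breeders 25 in two tiers, well supported and exploratory, for testing on new lines. Check primers against all three homoeologues before ordering, since amplifying them together can hide a copy-specific signal.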